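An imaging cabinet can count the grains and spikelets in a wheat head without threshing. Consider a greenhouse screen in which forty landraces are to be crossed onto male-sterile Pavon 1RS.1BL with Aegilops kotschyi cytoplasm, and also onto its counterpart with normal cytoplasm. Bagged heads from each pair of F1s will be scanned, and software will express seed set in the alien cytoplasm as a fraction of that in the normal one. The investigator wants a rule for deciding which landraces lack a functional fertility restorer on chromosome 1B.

Most people would begin by setting a cutoff and calling every landrace with a ratio near zero a nonrestorer. The pairing makes this persuasive, since a fertile partner in normal cytoplasm excludes general hybrid sterility. Yet some wheats give exactly that pattern while carrying a 1B that restores after one backcross. Still present in a single copy, the chromosome then supports around two grains per spikelet, which is the ordinary one-copy level and roughly two thirds of a full head. More accurate scanning of an empty F1 head cannot reveal this.

Use the cutoff to choose families for another generation. Pollinate spare heads of each low-scoring F1 with the maintainer, which is Pavon 1RS.1BL in normal cytoplasm. The F1 must be the mother so that its offspring inherit kotschyi cytoplasm. Type the seedlings with markers for 1BS and rye 1RS, and retain those having one intact 1B and one translocated chromosome. Their siblings with two translocations lack the arm under test and would pull the family mean down.

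Raise the retained plants together with the sterile tester, a known restorer in single copy and plants in normal cytoplasm. Bag before anthesis, scan at maturity, and compare grains per spikelet with the single-copy control.

A family that reaches that control has a chromosome capable of restoring in the backcross background. This should not be read as a better estimate of allele strength than the F1 gave. With a different female, the same chromosome can give normal one-copy set, nothing at all, or anything between. If a hybrid is planned, cross both the landrace and a proven restorer to that female, and scan the two F1s in the same season as the selected backcross plants. Abandon the combination if the landrace's F1 alone falls short.

Program the software to report low F1 ratios as "backcross required", and send families that fail again to a further backcross and a second tester.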